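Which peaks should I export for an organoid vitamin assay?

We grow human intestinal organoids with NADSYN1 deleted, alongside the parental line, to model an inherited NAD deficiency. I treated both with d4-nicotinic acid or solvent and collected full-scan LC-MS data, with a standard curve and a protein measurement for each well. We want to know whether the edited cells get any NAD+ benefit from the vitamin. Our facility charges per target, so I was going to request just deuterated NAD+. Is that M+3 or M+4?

It will be mostly M+3, because redox cycling strips one deuterium. However, the peak you can least afford to omit is M+0.

Cells can attach ribose to nicotinic acid, making nicotinic acid riboside (NAR). If BST1 is present, it can release the labeled base and put ordinary nicotinamide in its place. That yields nicotinamide riboside (NR), which your edited cells can turn into NAD+. The vitamin would have delivered a ribose while leaving no deuterium in the product, and your export would show no benefit.

Here is how I would handle it:

1. Draw both routes and follow the ring through each to build your target list.
2. Request M+0 to M+4 for NAD+, NAR, NR, and nicotinamide.
3. Remove the natural isotope contribution and convert to absolute amounts, using protein as your measure of tissue mass.
4. Separately for each line, subtract the solvent mean from the treated mean for unlabeled, labeled, and summed NAD+. Calculate confidence intervals across independent cultures.
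5. Answer your benefit question from the change in the sum.

Then use the labels to ask how it happened. The parental line should gain mainly labeled NAD+, which checks your tracer. In the edited line, a gain made up of M+0, together with extra labeled NAR and unlabeled NR, points to exchange. If the ribosides stay flat, you cannot distinguish that from reduced NAD+ breakdown. If nicotinamide picks up deuterium, exchange can also produce labeled NAD+ that looks directly made.

Your organoids may not use this route at all. The evidence is sparse and comes from heavily dosed mice, and BST1 has a high Km for NAR, around 2.5 mM. Check that your cultures express BST1 and accumulate NAR. If you see a rise, delete BST1 as well and test whether it disappears.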